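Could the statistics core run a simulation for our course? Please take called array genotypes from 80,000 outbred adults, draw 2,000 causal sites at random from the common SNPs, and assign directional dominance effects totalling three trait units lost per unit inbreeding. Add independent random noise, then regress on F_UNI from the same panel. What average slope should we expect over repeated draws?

Social confounding can't arise, since the computer assigns the trait.

You are using a genome-wide score in place of causal homozygosity, and a score that varies for irrelevant reasons understates effects. With real traits, F_UNI can fall short of F_ROH, based on homozygous runs over 1.5 Mb, probably because the causal alleles are rare. Reports are inconsistent, so students should check that when they meet real phenotypes.

That shortfall requires causal variants which the score represents poorly. Yours are sampled from the very SNPs it summarises, so even chance homozygosity is signal. We'll use F_UNI as requested, and you should expect an average slope near −3.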